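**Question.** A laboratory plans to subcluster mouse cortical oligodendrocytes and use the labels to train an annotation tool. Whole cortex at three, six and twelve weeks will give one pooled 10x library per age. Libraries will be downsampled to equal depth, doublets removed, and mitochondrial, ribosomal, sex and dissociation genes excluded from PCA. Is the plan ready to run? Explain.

**Model answer.** Uneven sequencing depth would be the first concern, but downsampling deals with it.

The weakness is that each category of training example comes from a single batch. Incidental features of a batch then predict the category, and get learned as though they defined it. Here, genes elevated in one library could produce a spurious age-specific subtype, which the tool would later assign to any oligodendrocyte with the same artifact.

The plan needs a longer exclusion list. The protein-coding genes Cmss1 and Cdk8 sometimes increase across all cell types in one mouse library, for reasons not established, and should be excluded alongside Gm42418 and Malat1.

Further suspects are found by comparing libraries within each major cell type and flagging shared, same-direction changes above twofold. Coherent programs should remain, because maturation can affect many lineages. The laboratory should remove the unrelated genes from both the variable features and the tool's inputs, and train only on subclusters that retain coherent markers.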